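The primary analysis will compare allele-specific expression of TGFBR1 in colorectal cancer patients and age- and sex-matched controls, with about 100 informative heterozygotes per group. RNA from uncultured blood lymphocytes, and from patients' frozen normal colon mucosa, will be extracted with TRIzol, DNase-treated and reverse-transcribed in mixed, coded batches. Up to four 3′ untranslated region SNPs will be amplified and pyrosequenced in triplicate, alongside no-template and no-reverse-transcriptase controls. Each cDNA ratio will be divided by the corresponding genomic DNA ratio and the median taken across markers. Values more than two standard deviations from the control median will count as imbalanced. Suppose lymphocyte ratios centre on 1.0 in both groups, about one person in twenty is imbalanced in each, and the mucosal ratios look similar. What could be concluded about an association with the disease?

One thing I would consider is RNA quality, particularly in the frozen mucosa. With few intact templates, chance sampling of the alleles can produce false imbalance, and genomic DNA normalisation would not correct it. To hide an association, though, that noise would have to widen the control distribution enough to swallow real shifts, or add false positives mainly among controls. Short pyrosequencing amplicons tolerate moderate degradation, your batches are mixed, and triplicates and multiple markers should expose erratic samples. Similar results in both tissues also argue against serious damage. Unless the control spread is wide enough to include ratios around 1.5, this is unlikely to change the answer.

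The threshold deserves a little care too. A cutoff of two standard deviations labels about 5% of a roughly normal distribution as imbalanced by construction, so your one in twenty is not an estimate of true biological imbalance. The comparison remains valid, because a substantial subgroup of strongly imbalanced patients would still appear as an excess. Comparing the continuous absolute log ratios would check that the cutoff hides nothing.

You could conclude that there is no evidence of an association between TGFBR1 allelic imbalance in lymphocytes and colorectal cancer among informative heterozygotes. Five of 100 in each group gives an odds ratio of 1, with a rough 95% interval of 0.3 to 3.6. That argues against a common, strong risk factor while leaving room for a modest or rare one. The mucosal results suggest that blood is not concealing widespread imbalance in the colon, although without control mucosa they are supporting evidence and not a separate test of association.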